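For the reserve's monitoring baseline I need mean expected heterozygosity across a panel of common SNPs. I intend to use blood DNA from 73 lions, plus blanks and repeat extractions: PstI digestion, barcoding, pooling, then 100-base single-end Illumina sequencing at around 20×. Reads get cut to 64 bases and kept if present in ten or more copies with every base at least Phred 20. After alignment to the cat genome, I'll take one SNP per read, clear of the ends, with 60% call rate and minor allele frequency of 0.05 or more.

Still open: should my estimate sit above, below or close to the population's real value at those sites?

I'm comparing frequencies in sequence reads with frequencies in the lions, so I need to ask what could favour one allele. Sequencing errors could create false rare variants and pull the mean down. However, a 5% frequency in 73 lions requires about five to eight allele copies, depending on call rate. At 20×, with the quality and copy filters, scattered errors will rarely produce that many convincing calls.

A mutation in a PstI site would hide the linked allele, and repeat extractions would share that error. But with lion diversity of roughly one difference per thousand bases or less, I'd expect only around a percent of loci to be affected in any animal, too few to move the mean much.

The cat reference could also favour the more cat-like allele, a bias that needn't cancel. Yet the species differ by only about one base per 64-base read, so both alleles should usually align. Random loss of either allele at low depth would reduce observed heterozygosity much more than expected heterozygosity, which depends on pooled frequencies.

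I'd expect the estimate to be close to the real value at those sites, perhaps slightly low. I'd apply the 2n/(2n−1) correction, about 1%, and keep the same sites for later monitoring.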